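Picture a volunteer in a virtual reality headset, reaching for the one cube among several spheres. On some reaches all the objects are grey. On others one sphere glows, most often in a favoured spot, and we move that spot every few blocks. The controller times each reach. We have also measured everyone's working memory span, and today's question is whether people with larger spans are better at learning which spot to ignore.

You'll want to subtract favoured-spot times from other-spot times, call that suppression, S, and correlate it with span, Y. But think about someone who hardly notices the glow. What has she got to suppress? Her score will be small however well she learns.

That's why the all-grey reaches matter. Subtract their mean from the other-spot mean and you have capture, C. Use correct reaches, and different other-spot reaches for each score, or you'll build in shared noise. Now hold capture constant: take rSY minus rSC times rCY, and divide by √[(1 − rSC²)(1 − rCY²)]. Show both correlations with intervals. A hierarchical model does this better because it allows for error in capture. If the link disappears, you can't tell learning from distractibility.

Then plot suppression from odd reaches against even reaches. A few faraway people may be holding up your entire reliability. Flag squared robust distances beyond 13.8, using the minimum covariance determinant, and show reliability and correlations with those people in and out. Your claim has to survive that too.

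Might moving the spot improve reliability? Possibly, but that's unproven, so measure it.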